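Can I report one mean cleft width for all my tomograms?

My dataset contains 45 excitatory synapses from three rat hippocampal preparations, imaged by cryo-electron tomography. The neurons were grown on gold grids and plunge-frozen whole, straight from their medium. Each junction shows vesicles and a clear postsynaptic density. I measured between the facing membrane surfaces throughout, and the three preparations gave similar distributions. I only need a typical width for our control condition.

Yes, you can. Pooling becomes risky when terminals have been isolated by homogenization, because those left with an open scrap of postsynaptic membrane can have clefts about 30% wider than intact ones and must be measured apart from sealed ones. Your neurons were frozen whole where they grew, so each postsynaptic membrane still belongs to an intact cell and that concern does not apply. Average the widths within each preparation, then report the mean and spread of those three values, stating that you measured between facing surfaces.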